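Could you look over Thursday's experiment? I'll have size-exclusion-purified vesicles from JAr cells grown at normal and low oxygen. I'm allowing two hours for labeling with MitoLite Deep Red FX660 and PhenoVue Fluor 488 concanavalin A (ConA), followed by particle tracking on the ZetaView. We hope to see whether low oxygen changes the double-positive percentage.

Split those two hours into two stages. JAr vesicles given both dyes from the outset lose most or all of their MitoLite signal and stain weakly with ConA, so your double positives would be missed.

Start with only MitoLite, at room temperature in darkness. Introduce ConA later, skipping any wash. The best delay is unsettled, but try an hour. This sequence preserves from around two thirds to practically all of each label's positives. Use it for both oxygen levels on Thursday, and check both channels against matched single-dye aliquots.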